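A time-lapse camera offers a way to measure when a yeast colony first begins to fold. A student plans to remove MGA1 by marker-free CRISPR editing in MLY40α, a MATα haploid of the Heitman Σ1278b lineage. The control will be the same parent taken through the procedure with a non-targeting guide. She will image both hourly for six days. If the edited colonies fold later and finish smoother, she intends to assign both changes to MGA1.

**1. What does her control leave unresolved?**

It accounts for the editing procedure, but both strains inherit MLY40α's premature stop in RIM15. In Heitman Σ1278b haploids, losing RIM15 changes little by itself yet enhances the slight or undetectable wrinkling loss from deleting MGA1. Her edited strain is effectively a double mutant, and subtracting a nearly normal control leaves the interaction in her answer. Whether the onset of folding behaves likewise is an open question. If it does, she would overstate MGA1's part in the delay too.

**2. How should she separate the two genes?**

She should first sequence RIM15 across position 1216 in both strains. If both have G, her original comparison is usable. If either has T, as expected here, she needs four genotypes: neither gene defective, MGA1 alone, RIM15 alone, and both.

One route is to replace MGA1 with a G418 marker in MLY41a, the MATa parent with intact RIM15, and cross it to a MATα strain of the lineage whose RIM15 is replaced by a hygromycin marker. She then dissects tetrads, identifies the deletions on 200 mg/L G418 and 300 mg/L hygromycin B, and determines mating types. All four genotypes must share one mating type, because MATα colonies in this lineage wrinkle less than MATa colonies independently of RIM15.

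She should grow them together on yeast extract and peptone agar with 0.5% glucose, recording both the first fold and the wrinkling on day six.

**3. Which result belongs to MGA1?**

For each measurement, she calculates the difference made by deleting MGA1 twice, once with intact RIM15 and once without it. If the differences agree, her original interpretation stands. If intact RIM15 makes the difference smaller, she should report an interaction and give that smaller value as the effect of MGA1 alone.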